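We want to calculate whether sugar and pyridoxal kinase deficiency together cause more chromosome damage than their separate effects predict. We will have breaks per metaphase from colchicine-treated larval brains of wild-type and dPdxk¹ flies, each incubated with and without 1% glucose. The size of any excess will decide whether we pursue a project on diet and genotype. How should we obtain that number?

Colchicine leaves spindles in about two fifths of mitotic cells in glucose-treated dPdxk¹ brains, whereas both genotypes lose them without added sugar.

Let M and W be mutant and wild-type breaks per metaphase, with 1 denoting glucose and 0 its absence. The excess is (M1 − M0) − (W1 − W0). Thus M1 comes from incompletely arrested tissue, and arrest for W1 is an open question. To learn how the four groups differ, look for anaphases and count spindle-bearing mitotic cells in parallel brains stained for tubulin.

Any remedy must improve arrest while preserving M1. Pyridoxal phosphate fails because it strongly suppresses sugar-induced breakage, which confines it to rescue controls. Tyrosine roughly halves resistance without detectably changing breakage, although the evidence is too limited to exclude a modest shift. It is not known to make the counts more accurate.

So if no spindles survive, calculate the excess directly. If they do, give all four groups 1.7 mM tyrosine throughout incubation, confirm similar breakage against brains without it, and then calculate the excess.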